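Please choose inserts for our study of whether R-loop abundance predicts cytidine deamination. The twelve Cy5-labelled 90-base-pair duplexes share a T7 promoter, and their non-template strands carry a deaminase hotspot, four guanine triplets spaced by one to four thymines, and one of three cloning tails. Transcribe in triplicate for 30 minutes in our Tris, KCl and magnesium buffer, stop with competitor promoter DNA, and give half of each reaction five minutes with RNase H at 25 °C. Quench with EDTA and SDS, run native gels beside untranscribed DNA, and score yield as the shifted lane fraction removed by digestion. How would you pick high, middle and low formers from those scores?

My score treats a shift that disappears with RNase H as an R-loop and anything left as irrelevant. That works when the enzyme removes the RNA and the two DNA strands snap back together. My displaced strands, however, carry four guanine triplets in potassium, so they can fold into quadruplexes. A folded strand could keep the duplex open and retarded after the RNA has gone, or trap the G-rich transcript in a mixed quadruplex that RNase H cannot cut. Labs disagree on whether such shifts actually survive digestion. Five minutes at 25 °C gives either structure little chance to relax, and EDTA and SDS will not reliably unfold them.

The shortest thymine spacers should give the most stable folds, so I risk scoring my best R-loop formers as low because their shifts persist. I am unsure how long that would last with flanking duplex favouring reannealing, but the error would follow the very sequence feature I am varying, and triplicates would reproduce it faithfully. It would also distort the deamination comparison, since a supposedly low former could have a well-exposed hotspot.

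Bound polymerase is an unlikely source of shifts after SDS, and competitor promoter should largely prevent new R-loops during digestion. The untranscribed lane reveals structures present beforehand, including any caused by the tails, but cannot reveal those created by transcription. Simply digesting for longer would not necessarily help if the remaining structure is all DNA.

I will therefore include a trace of UTP labelled in a second colour before choosing any inserts. Yield will be the Cy5 lane fraction in RNA-containing shifted bands before digestion, with RNase H sensitivity judged by loss of RNA signal, whether or not the DNA returns to duplex mobility. Inserts whose bands retain substantial RNA will be set aside as ambiguous. From the rest, I will take the highest, median and lowest with clearly separated triplicates, sharing a tail where possible.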